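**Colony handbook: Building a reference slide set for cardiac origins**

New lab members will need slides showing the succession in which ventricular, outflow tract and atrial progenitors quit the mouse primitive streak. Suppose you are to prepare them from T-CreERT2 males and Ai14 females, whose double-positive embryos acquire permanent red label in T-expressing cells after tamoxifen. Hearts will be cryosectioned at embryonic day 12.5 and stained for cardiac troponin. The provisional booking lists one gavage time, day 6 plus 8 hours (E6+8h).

1. Book separate mothers for E6+8h, E6+21h, E7, E7+7h and E7+11h. The first time alone would teach the wrong succession, because in this cross it colours most atrial and outflow muscle but only about a third of the earlier-departing ventricular lineage.

2. Define E0 by a two-hour mating, since some groups are only hours apart. Stage spare litters morphologically at dosing, as embryos of equal age differ.

3. Gavage each mother once with tamoxifen at 0.08 mg per unit body weight (per gram is the presumed unit). A constant dose leaves timing as the variable.

4. Include a vehicle-only litter, and resolve any red signal there first, because leaky label says nothing about timing.

5. Measure the red share of troponin-positive tissue in each region, so that region size does not distort the comparison. Ventricular label is mostly gone with E7+7h dosing and absent with E7+11h, when atrial and outflow coverage averages no more than a fifth.

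6. File the slides by dosing time. Cells that leave sooner escape labelling sooner, so list the regions in the order that their red disappears.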